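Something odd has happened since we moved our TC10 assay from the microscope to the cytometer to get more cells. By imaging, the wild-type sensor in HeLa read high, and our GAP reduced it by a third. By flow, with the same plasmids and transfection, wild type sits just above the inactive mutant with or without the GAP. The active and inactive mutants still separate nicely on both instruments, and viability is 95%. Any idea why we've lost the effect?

My best bet is that detaching the cells for flow has switched wild-type TC10 off, leaving the GAP nothing to lower. Trypsinizing alone can take this sensor from nearly fully active to baseline, and the locked mutants would separate regardless.

To check that this holds in your HeLa, image wild-type cells while attached, then after your usual harvest and wait, with both mutants alongside. If only wild type drops, measure the GAP in attached cells. Automated imaging in glass-bottom 96-well plates gives you thousands of them. You can also fix them in place (3.7% formaldehyde, 15 minutes), checking against live cells that the window survives.

If you need flow, try raising the baseline with a little coexpressed GEF. Don't count on a rapid or cold harvest, or fixing afterwards, since the activity may already be gone.

If wild type stays high after harvest, flow is probably sampling different expression levels from those you imaged. Plot ratio against directly excited acceptor in your existing files and compare matched gates.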